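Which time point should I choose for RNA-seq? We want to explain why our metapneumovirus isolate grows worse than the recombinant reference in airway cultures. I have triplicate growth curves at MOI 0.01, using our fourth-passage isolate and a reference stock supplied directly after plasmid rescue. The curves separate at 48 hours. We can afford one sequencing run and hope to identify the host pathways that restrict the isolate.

Confirm the growth difference before paying to explain it. Your passaged stock may contain defective particles that lower yields and induce interferon even at 0.01. Sequencing would make that look convincingly like strain-specific restriction.

Infect triplicate inserts from one batch with each virus at 0.001, 0.01 and 0.1. Base your decision on 0.001, where those particles reach the fewest cells. If the isolate only struggles at the upper doses, the preparation is probably responsible, so verify with an independent stock. If the gap survives at every dose, sequence where the lowest-dose curves begin separating.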